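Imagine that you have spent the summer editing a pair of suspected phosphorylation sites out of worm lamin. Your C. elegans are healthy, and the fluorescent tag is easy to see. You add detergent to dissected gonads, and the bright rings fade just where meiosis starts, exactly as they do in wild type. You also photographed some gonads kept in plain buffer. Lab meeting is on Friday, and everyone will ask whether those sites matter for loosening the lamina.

A lamina can wash out normally and still have failed to reorganize normally. Why? The sites you left intact may carry enough phosphate for detergent to work, yet too little to send lamin from the edge of the nucleus into its middle. And healthy worms settle nothing, because even strongly resistant mutants can be viable.

So open those buffer-only images, because they hold a main readout. Take a single confocal slice through each nucleus's equator, with the interior visibly above background. A projection would blend the very compartments you want to separate. Measure mean brightness at the rim and inside, subtract background from each, and divide rim by inside. Average that over the crescent-shaped transition-zone nuclei, then divide by the same gonad's mitotic average.

Now you have one number per gonad to compare between strains. In wild type it should fall below one. If your mutant stays closer to one, your sites contribute, probably with help from others. This approach rests on few mutants, so I can't give you a cutoff. Run a pilot to see how many gonads you need.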